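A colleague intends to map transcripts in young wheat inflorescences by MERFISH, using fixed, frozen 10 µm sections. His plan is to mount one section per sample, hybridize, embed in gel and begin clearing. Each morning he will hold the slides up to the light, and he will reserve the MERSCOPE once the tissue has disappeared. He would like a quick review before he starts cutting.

The detail that matters is that the tissue is young wheat inflorescence. Such sections remain visible through days of clearing, yet give good data with few false detections. His morning test comes from animal work and would keep usable slides off the instrument.

He should reserve a date and work toward it. Before hybridization, he should examine autofluorescence in the DAPI channel, photobleach for 3–8 hours in 70% ethanol, and compare at unchanged settings. Once the tissue is embedded, a workable schedule is one day at 47 °C in clearing buffer containing proteinase K, followed by one to four days at 37 °C without the enzyme. If autofluorescence is still high on the booked day, he should bleach for 3 hours more. He then stains with DAPI and PolyT and makes sure the nuclei show.

One section per sample is also too few. Capture varies among replicates, and a section that looks fine at inspection may yield few transcripts. I would approve the plan with timed clearing and spare sections, to be chosen among after imaging.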